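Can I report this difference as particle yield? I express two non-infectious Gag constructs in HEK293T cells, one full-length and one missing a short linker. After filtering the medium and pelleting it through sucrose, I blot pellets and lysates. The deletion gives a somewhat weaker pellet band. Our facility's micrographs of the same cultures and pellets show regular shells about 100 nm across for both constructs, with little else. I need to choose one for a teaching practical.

Yes, go ahead with the blots. A pellet band misleads when it is the only evidence that a mutant assembles, because defective Gag can pass the filter and sediment without forming recognizable particles. Your micrographs already establish that both constructs make particles in these very cultures, so pelleting is a suitable way to compare them.

Using unsaturated bands, calculate relative release as 100 × (deletion pellet/lysate) / (full-length pellet/lysate). Check that the difference holds across independent transfections, and choose the construct that reliably supplies enough material for your class.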